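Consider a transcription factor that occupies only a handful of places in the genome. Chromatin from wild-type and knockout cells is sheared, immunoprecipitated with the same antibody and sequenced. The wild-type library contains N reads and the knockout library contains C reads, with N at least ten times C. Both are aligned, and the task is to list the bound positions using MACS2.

Reads from a site crowd into a few positions, whereas background reads spread across the genome. After duplicate removal, a site's count can therefore plateau while background keeps growing. Multiplying both by roughly C/N, as MACS2 does, would then leave less enrichment than a shallower library shows. This explanation is unproven, but scaling and sampling do differ, and using every read can cost about half the peaks.

It follows that we should recreate the shallower library.

1. Before removing duplicates, draw five random subsets, each keeping a fraction between C/N and 1.5C/N.
2. Call each against the knockout at q = 0.05.
3. A short list might reflect a strict threshold, so repeat with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the fragment length from strand cross-correlation.
4. Real sites should rank more consistently than noise, so keep candidates that consistently pass an irreproducible discovery rate of 0.01 across subset pairs. Agreement with step 2 supports completeness. Otherwise, try other depths.

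Support is limited, so check whether your full library really gives fewer peaks. Subsets inherit their library's artifacts, so confirm sites in a biological replicate.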